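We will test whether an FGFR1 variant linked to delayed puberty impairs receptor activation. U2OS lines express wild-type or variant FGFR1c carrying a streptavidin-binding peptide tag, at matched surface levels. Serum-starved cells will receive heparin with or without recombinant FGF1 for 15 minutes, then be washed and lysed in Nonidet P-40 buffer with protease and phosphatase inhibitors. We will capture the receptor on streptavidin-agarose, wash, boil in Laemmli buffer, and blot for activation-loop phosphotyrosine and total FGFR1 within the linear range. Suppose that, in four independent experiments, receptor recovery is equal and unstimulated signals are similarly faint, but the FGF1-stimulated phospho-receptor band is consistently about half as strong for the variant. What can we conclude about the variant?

The receptor first has to reach the surface, and a variant trapped inside the cell would respond weakly for that reason alone. Your matched surface levels deal with that. Both lines then receive the same heparin and FGF1, and their similarly faint unstimulated signals give no hint that either was already active and desensitised.

During the 15 minutes, activated receptor can be internalised, degraded or dephosphorylated. Internalised receptor should still dissolve in Nonidet P-40 and be captured, while substantial degradation should reduce recovery. Faster dephosphorylation or a slower rise remains possible, but either would be a real difference in the receptor's response.

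At lysis, some receptor could stay in the insoluble pellet. Equal recovery cannot entirely exclude losing a small, heavily phosphorylated pool, but that would require the variant to partition differently, and nothing here suggests it does. Phosphate loss in the tube is also unlikely to be selective, given the same inhibitors in both lysates.

On the beads, capture depends on the tag and should be indifferent to phosphorylation. Endogenous FGFR1 might accompany the tagged receptor, but a shared background would tend to shrink the difference. Boiling should release both forms equally, and detection is linear. The remaining concern is that a substitution beside the activation-loop tyrosines could weaken antibody binding without changing phosphorylation.

I would conclude that the variant impairs FGF1-induced receptor activation, roughly halving activation-loop phosphorylation at this dose and time, consistent with partial loss of function. With four independent experiments agreeing, I am confident in that reading. Just check that the altered residue lies outside the sequences your antibodies recognise, which needs no new experiment. The result does not tell you whether ligand binding, dimerisation or catalysis is responsible, or that downstream signalling is also halved. It supports a contribution to delayed puberty, although it cannot by itself establish that the variant causes the condition in carriers.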